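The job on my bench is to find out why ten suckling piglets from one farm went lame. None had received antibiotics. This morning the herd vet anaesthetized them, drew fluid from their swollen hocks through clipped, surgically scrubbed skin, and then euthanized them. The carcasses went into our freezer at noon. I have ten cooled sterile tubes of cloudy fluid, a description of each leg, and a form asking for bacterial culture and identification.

Frozen piglets make me think about how a sample leaves the joint. When a swab goes through a cut in thawed skin, bacteria that survive brief flaming can go along with it. Freezing may help them penetrate, and the thaw lets them multiply. For that job I would use 70% alcohol, let it dry, flame, and swab a normal-looking joint first as a control.

But this fluid was drawn from living animals, through surgically prepared skin, before anything was frozen. Nothing that happens to the carcasses now can reach these tubes. Swabbing thawed control joints would tell me about a different sampling route. Routine culture is the right course, and I can start today.

1. I will match each tube to its piglet and joint, check the seal, and note the volume and appearance.
2. I will mix each sample gently and streak it aseptically onto blood, chocolate and MacConkey agar. Some will go into enrichment broth, since joint fluid can contain few bacteria.
3. I will make a Gram smear and look for neutrophils and organisms.
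4. I will incubate at 35–37 °C, with the blood and chocolate plates in about 5% carbon dioxide, and read them at 24 and 48 hours. If the broth turns cloudy or the plates stay blank, I will subculture it.
5. I will record the amount and purity of growth, identify the isolates and save the significant ones for susceptibility testing.
6. I will report each culture alongside its smear and the vet's description of the leg.

The ordinary interpretation applies. Moderate or heavy pure growth of a recognized joint pathogen from inflamed fluid supports the diagnosis. A stray colony or growth only in broth counts for less, and a negative culture does not exclude infection. The carcasses can stay where they are while I label the plates.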